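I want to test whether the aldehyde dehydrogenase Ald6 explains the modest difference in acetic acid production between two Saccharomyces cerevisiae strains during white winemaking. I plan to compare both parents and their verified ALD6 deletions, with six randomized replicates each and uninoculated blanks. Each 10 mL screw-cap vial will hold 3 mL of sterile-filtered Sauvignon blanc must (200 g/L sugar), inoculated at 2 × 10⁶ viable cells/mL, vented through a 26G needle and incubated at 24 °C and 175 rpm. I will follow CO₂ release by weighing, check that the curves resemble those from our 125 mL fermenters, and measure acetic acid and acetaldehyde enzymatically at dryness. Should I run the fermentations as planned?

Your comparison needs enough precision to resolve a modest difference, and it needs the yeast to make acetate as they would in wine. Verified deletions, six randomized replicates and blanks serve the first need. Each vial should lose nearly 0.3 g of CO₂, which is easily weighed, and the blanks will reveal evaporation.

The second need rests on the CO₂ curves matching those of your larger fermenters. However, acetic acid accounts for only a few tenths of a gram per liter out of 200 g/L of sugar, so it could double without visibly changing a curve. What matters is whether the vials could shift that small flux.

Each holds about 7 mL of air, containing roughly 2 mg of oxygen. Over 3 mL of must, that is a reservoir of about 650 mg/L, compared with about 8 mg/L in air-saturated must. Fermentation will eventually flush it out, but shaking a shallow layer at 175 rpm will supply oxygen throughout the lag and early growth, while more diffuses through the needle. Even 5% uptake would exceed 30 mg/L, well above a normal white wine oxygen addition.

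That exposure bears directly on your hypothesis. Oxygen changes growth, redox balance and the supply of acetaldehyde, Ald6's substrate, and may increase the contribution of mitochondrial Ald4. Both the parental difference and the deletion effects could therefore change, and not necessarily equally in the two backgrounds. Uninoculated blanks cannot show this, and acetaldehyde at dryness may miss an early effect. You could get a reproducible answer that applies only to aerated fermentations.

Fuller vials would help, but even an 8 mL fill leaves about 70 mg/L of oxygen available, so that format would need its own validation for acetate. With only four strains, this would save little work.

I would not run the 3 mL fermentations as planned. Run the same comparison in your 125 mL fermenters, with little headspace and airlocks, in randomized blocks containing all four strains if vessels are limited.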